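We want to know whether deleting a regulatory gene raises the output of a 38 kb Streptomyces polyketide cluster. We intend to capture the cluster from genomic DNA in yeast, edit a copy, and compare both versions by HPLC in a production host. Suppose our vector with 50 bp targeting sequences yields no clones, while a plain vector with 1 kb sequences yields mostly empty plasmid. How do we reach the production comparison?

Colonies in a yeast capture arise mainly when the vector recombines with its target or closes up empty. The HPLC comparison needs an intact clone, so we must favor the first route and block the second.

Blocking comes from cutting between the ADH1 promoter and URA3. Rejoining restores expression, and 5-fluoroorotic acid (5-FOA) kills the cell. That gap tolerates only about 130 bp, so hooks placed there cannot grow to 1 kb. However, arms also work away from the vector's tips. The layout follows:

backbone – left arm – ADH1 promoter – cut site – URA3 – right arm – backbone

Capture now replaces the entire cassette, and the cell lives. Among closely related Streptomyces clusters, this gives mostly correct clones even where short hooks give none.

Take 1 kb arms from one genomic restriction fragment, in genomic order and orientation, and allow no other URA3. Linearize, transform URA3-deficient spheroplasts with vector and digested DNA, and select for the backbone marker on 5-FOA. Since some background survives, check both ends and the middle by PCR, then make the deletion in a clone that passes all three.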